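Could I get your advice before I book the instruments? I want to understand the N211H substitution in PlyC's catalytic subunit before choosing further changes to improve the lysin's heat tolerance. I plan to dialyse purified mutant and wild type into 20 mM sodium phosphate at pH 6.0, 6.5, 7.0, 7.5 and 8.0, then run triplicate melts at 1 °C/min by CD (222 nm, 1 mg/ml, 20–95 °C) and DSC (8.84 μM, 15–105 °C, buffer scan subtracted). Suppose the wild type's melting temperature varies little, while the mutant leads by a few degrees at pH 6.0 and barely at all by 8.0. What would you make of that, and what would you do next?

Histidine's side chain typically has a pKa around 6 to 6.5, so it loses most of its charge across your range, while asparagine stays neutral. A mutant advantage that fades against a flat wild type is what you would expect if the folded protein favours protonated His211. Buffer drift is an unlikely explanation, because phosphate's pH changes little on heating and both proteins share the buffer.

One concern is which transition you measure. PlyC contains the labile PlyCA subunit and a much more stable PlyCB octamer, so a single fitted midpoint could blur the effect. Your scans should separate them well enough to compare the PlyCA transition directly.

Unfolding is also likely to be irreversible, so the extra charge could raise the apparent melting temperature by slowing aggregation. However, one charge on a roughly 113 kDa complex is more likely to gain several degrees through a local interaction than through general repulsion. Your heating rates match, and 8.84 μM holoenzyme is about 1 mg/ml, so the apparent values will be comparable.

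I would book the instruments and read that pattern as stabilisation by protonated His211, probably through a nearby aspartate or glutamate. Next, look for that partner in the structure and make N211K and N211R, which should keep the advantage at pH 7.4 to 8.0 if the longer side chains fit. Neutralising the candidate partner in both backgrounds would test the interaction. Check lytic activity before and after a heat challenge at your working pH, then combine the best variant with other stabilising changes.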